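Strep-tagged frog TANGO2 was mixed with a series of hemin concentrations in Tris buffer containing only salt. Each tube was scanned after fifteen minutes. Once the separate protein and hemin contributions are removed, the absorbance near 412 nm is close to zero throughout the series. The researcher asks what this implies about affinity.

Every tube shares one brief exposure to ferric hemin. Since absorbance tracks complex formed, roughly ΔA(t) = ΔAeq[1 − exp(−kt)], a small rate constant k gives almost nothing early, whatever the affinity. TANGO2-family peaks can take beyond four hours, and dithiothreitol can speed and enlarge them, though evidence is limited. Therefore, follow 10 µM protein plus 10 µM hemin for six hours in darkness, with and without 5 mM dithiothreitol, subtracting identically aged controls. Retitrate under the better condition, waiting until the 412 nm signal levels off.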